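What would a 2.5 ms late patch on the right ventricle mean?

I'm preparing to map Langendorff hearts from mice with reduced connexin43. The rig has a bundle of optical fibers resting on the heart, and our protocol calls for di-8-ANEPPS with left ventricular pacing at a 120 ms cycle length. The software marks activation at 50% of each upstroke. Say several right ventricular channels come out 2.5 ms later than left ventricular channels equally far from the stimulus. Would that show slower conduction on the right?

Best answer: That map alone would not show it, because upstroke shape can create an apparent delay of nearly that size.

With your preparation, right ventricular signals often shoot up and then climb slowly to their peak. Timed at 50%, these two-phase upstrokes trail electrode times by about 2 ms on average. At least part of the reason is that the slow climb adds to the total height, so the signal reaches halfway later. The climb may come from the septum showing through the thin wall or from uneven activation within the wall, but you don't need to resolve that to proceed.

First, record fast enough to see the shape. Your dye is suitable, and 10 kHz is a good sampling rate. Slow acquisition can blur the phases together.

Second, plot the individual upstrokes and mark every two-phase site. Do this before any interpretation, since the key question is whether those sites coincide with your late patch.

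Third, retime all channels on both ventricles. With depolarization plotted upward, calculate the Savitzky–Golay first derivative and take the time of its peak. This selects the initial fast phase and roughly halves the error at two-phase sites, leaving about 1 ms. Don't just subtract these figures from your data, as they only indicate scale.

Fourth, compare the two maps. If the 50% times lag the derivative times only at marked sites, that share of the delay comes from how you timed them.

Fifth, test the remainder by recording unipolar electrograms at the same sites and timing their steepest downstroke.

Your mice could have a real delay. If the upstrokes are uniform at high sampling speed and both timings agree, this artifact is unlikely to explain it. If the patch has two-phase upstrokes, publish both timings and call it a conduction delay only when the electrograms are late too.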